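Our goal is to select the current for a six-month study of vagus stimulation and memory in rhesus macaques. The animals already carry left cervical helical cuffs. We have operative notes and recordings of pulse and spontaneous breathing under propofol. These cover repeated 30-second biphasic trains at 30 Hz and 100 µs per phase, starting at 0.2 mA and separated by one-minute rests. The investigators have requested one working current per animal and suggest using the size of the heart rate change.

Responses to a macaque vagal cuff can come from two nerves, because the sympathetic trunk may touch or fuse with the vagus. Dosing by cardiac change could reward sympathetic capture and overdrive good implants, which scarcely slow the heart.

We will first check that the notes document tracing the trunk, separating it even through shared epineurium, and excluding it from all coils. Next, we will compute signed changes in both rates as 100 × (rate − baseline) / baseline, allowing about 15 seconds for respiratory onset.

Animals with tachycardia or an unidentified trunk will receive no dose pending surgical review, with separation, reseating, and retesting where indicated. For the others, threshold will be the lowest current that repeatedly slows breathing by over 20%, likely around 1 mA.

Since supporting evidence is limited, working currents will be confirmed awake from about two weeks after surgery. We will seek falls in nasal carbon dioxide with 10-second trains, expected around 0.5–1 mA, and halt for discomfort. Sympathetic fibers inside the vagus may still contribute.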